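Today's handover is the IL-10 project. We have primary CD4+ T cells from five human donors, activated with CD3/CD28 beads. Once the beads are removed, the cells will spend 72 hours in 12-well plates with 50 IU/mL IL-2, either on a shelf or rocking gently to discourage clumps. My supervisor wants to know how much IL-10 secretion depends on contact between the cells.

Can I treat both arms as equally activated? Probably not, since rocking can reduce CD25 and ICAM-1 even on preactivated cells supplied with IL-2. Blaming all lost IL-10 on separation could exaggerate the role of contact. I need each marker's intensity on live singlets at 0, 48 and 72 hours, because cells can dim yet stay positive. I predict that log2(rocked / shelf) will be below zero within donors. If so, my conclusion must include agitation and weaker activation alongside contact. Findings vary between laboratories, so my own staining has to settle it.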